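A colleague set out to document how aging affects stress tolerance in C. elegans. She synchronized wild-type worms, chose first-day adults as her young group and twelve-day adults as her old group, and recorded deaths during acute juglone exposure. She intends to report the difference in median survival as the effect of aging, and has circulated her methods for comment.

The young baseline needs rethinking. Juglone resistance can rise until about day 3 before declining, and day 1 worms can fare worse than day 12 worms, so her subtraction could make aging look protective. She should test days 1, 3, 5, 8 and 12 side by side, measure decline from the observed peak, and compare rankings under paraquat and heat. She should not assume that any early weakness reflects greater uptake, which is untested, because defenses may really strengthen. Laboratories disagree about the early trend, so she should pilot her own conditions first.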